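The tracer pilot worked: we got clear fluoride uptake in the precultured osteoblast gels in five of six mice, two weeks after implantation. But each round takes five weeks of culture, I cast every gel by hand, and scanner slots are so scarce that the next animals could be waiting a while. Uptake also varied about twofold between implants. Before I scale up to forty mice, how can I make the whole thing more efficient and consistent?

The biggest gain will come from booking the scanner first and working backwards, with cultures starting seven weeks before each slot. I'd run four overlapping cohorts of ten, with every group represented in each.

1. Bank one large cell lot at a single passage and reserve one serum lot, so each cohort starts alike.
2. Cast in a multiwell silicone mould, or punch discs from a sheet cast between spacers. Use one master mix and a positive displacement pipette, remix often, and make 30% extra.
3. Measure mineral before surgery by micro-CT, or by calcium assay on sister gels. Fluoride binds existing mineral, so unequal starting amounts are my first suspect for your spread. Reject outliers and randomise the rest.
4. Compare three, four and five weeks of culture in one batch. If mineral plateaus early, confirm uptake in a few mice and shorten the protocol.
5. Place two to four implants per mouse if approved, rotating treatments among sites clear of the spine and bladder. Paired comparisons may reduce the number of mice needed.
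6. Use a multi-mouse bed and static scans of 10 to 20 minutes, starting 60 minutes after about 5 to 10 MBq intravenously. Keep mice warm, correct for residual syringe and tail activity, and normalise to a reference bone.

Your pilot can already show where the variation arises. If skeletal uptake varied with implant uptake, fix the injections. If implant uptake tracks CT mineral, fix the casting and culture. If neither fits, check vascularisation by CD31 staining. Look at the negative mouse first.

If a slot slips, hold the gels in culture briefly and recheck their mineral. Avoid leaving implanted mice waiting, because without an inducer such as BMP-2, mineral in gels under the skin can be largely resorbed from about week 5. Timing varies, so keep to your validated two weeks, or three at most. If longer waits are unavoidable, add BMP-2 at implantation and repeat the pilot, since host cells may then contribute mineral. For single time points, gamma counting explants avoids the scanner altogether.

Before committing all forty, include devitalised mineralised gels in the first cohort to learn how much uptake depends on living cells.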